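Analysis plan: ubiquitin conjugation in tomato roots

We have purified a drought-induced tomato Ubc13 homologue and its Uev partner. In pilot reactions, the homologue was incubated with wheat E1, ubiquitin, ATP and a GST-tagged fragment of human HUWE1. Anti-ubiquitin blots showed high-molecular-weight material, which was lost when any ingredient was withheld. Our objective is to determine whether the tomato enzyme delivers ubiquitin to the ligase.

The primary comparison will be wild type against an equimolar catalytic cysteine-to-alanine mutant, identically purified and verified as folded and unchargeable. Withholding E2 cannot separate catalysis from physical presence, and truncated HUWE1 can generate conjugates with a variant incapable of carrying ubiquitin. Evidence for that behaviour is sparse, so the mutant will show whether it applies here.

Charging will be measured without Uev or ligase, using 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. A positive result is a reduction-sensitive band about 8.5 kDa above the E2.

Ligase reactions will run with and without Uev, alongside the omission controls, and will be reduced before blotting. We will inspect for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before scoring anything inactive.

We will conclude transfer only if charging occurs and conjugates require the cysteine. Mutant-supported conjugates will make the assay inconclusive and prompt shorter incubations or use of full-length ligase. The pilot alone supports only a requirement for the E2 preparation.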